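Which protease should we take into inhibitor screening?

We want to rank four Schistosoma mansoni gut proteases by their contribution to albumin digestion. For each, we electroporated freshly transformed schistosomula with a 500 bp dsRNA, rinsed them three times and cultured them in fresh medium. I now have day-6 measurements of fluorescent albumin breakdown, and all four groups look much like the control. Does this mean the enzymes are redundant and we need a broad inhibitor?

Best answer: You can't infer redundancy yet, because the proteases were probably barely silenced. At this age, long dsRNA works mainly through continued soaking, probably because the larvae swallow it. After a pulse and rinse, expect gut transcripts to fall by 15% at most and tegument transcripts by about half. Soaking alone usually exceeds 75% for both.

Repeat without the pulse, leaving 30 µg/ml dsRNA in the medium for six days, and confirm knockdown by qPCR before ranking anything. Results vary between laboratories, so run your old procedure alongside for one protease.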